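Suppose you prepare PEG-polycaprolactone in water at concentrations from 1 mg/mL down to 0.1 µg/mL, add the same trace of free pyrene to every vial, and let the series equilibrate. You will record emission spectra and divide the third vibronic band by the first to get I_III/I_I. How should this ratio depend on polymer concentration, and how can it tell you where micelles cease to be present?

Each spectrum sums emission from pyrene in micelle cores and pyrene in water. Let f be the fraction of band I intensity coming from cores. Adding the two contributions to band III and dividing by total band I gives

R = f × R_core + (1 − f) × R_water.

R_water is about 0.6, and R_core is higher because the core is less polar. With fewer micelles, f shrinks, so R must fall.

This derivation requires a probe that starts in a less polar place and reaches water chemically unchanged. It fails for nanoparticles of pyrenylmethyl-ended poly(morpholine-2,5-dione)s, which start near 0.6 and rise on hydrolysis, for reasons still unsettled. Those need a hydrolysed control to confirm the direction, and are ranked by when their ratio peaks with proteinase K.

Your pyrene is free, however, and simply partitions between cores and water, so the derivation holds. Plot R against log concentration and read the fall as pyrene entering water. Report the point where the sloping region meets the low plateau as the apparent critical micelle concentration.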